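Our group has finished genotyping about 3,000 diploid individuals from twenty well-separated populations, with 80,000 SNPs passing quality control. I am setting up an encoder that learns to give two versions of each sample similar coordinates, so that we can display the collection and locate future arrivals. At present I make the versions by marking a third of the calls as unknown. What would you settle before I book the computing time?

Members of one population differ at many called genotypes, whereas your two versions agree wherever both are readable. That may let the encoder recognize individuals while learning little ancestry. Expect potentially around four times as many misclassified newcomers as with allele flipping. Hiding more calls will not close the gap.

Rebuild the augmentation first. Each time you generate a version, sample a flip rate and a separate mask rate from Uniform(0, 0.99). At markers selected for flipping, turn either homozygote into a heterozygote, and turn a heterozygote into a randomly chosen homozygote. These must look like ordinary calls. Resist lowering the ceiling to something biologically plausible. Mask second, and one-hot encode 0, 1, 2 and unknown. Continue pulling paired versions together, with other individuals as negatives.

The advantage has not been established across architectures, and its explanation remains a hypothesis. Book enough time to cross ceilings of 0, 0.5 and 0.99 for both operations over several seeds. Score withheld samples by their three nearest training neighbors, and regard one-point differences as unresolved.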